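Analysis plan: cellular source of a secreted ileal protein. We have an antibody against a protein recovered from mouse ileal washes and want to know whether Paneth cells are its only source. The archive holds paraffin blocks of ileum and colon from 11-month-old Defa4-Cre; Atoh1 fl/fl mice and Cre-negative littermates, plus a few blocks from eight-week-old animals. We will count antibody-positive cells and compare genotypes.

A quick reading would assign the protein to Paneth cells if staining vanished in the older mutants, although a goblet or enteroendocrine product could vanish too. All three lineages require Atoh1. With age, this cross loses secretory cells broadly in the small intestine while sparing the colon.

We will therefore establish what each block lacks before scoring the new antibody.

1. We will stain ileum for lysozyme, MUC2 and chromogranin A. Colon from the same mouse will control the latter two stains, and littermate ileum will control lysozyme.
2. We will score DCLK1 separately, because ileal tuft cells can develop without Atoh1.
3. We will compare counts per crypt-villus unit with age-matched controls at both ages, since the timing and completeness of loss are poorly established.

Only mutants lacking Paneth cells but retaining the other lineages, most likely the eight-week group, will count toward a Paneth assignment. Signal loss in broadly depleted tissue will support only dependence on secretory cells. Co-staining with lysozyme in normal ileum will provide independent confirmation.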